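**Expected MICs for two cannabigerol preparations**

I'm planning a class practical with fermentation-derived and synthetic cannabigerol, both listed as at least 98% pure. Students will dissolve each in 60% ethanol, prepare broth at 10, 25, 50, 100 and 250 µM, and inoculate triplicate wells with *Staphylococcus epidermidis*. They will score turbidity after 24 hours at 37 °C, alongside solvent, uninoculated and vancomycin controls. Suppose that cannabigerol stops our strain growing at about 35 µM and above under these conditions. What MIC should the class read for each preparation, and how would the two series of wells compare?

If the class obtained a wrong MIC despite satisfactory controls, the likeliest unseen step would be delivery of the compound. Solvent, sterility and vancomycin controls cannot show whether cannabigerol was fully dissolved or stayed in solution. However, the stated threshold of 35 µM already applies under these conditions, so ordinary losses to plastic and broth are included. One preparation would need an additional loss of more than 30% to allow growth at 50 µM, or an excess of about 40% to inhibit at 25 µM. Neither is likely with clear, properly mixed stocks. Any precipitate at 250 µM could resemble growth, but comparison with uninoculated wells at that concentration would identify it.

The controls would also miss an active impurity peculiar to one production route. At no more than 2%, however, it would contribute only about 0.5 µM in the 25 µM well. To supply the missing 10 µM of activity, it would need to be roughly twenty times as potent as cannabigerol, which is improbable for residual precursors or related cannabinoids. The purity difference itself is far too small to move the endpoint.

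The class should therefore read an MIC of 50 µM, about 16 µg/mL, for both preparations. The two series should look alike, with turbid wells at 10 and 25 µM and no growth at 50, 100 and 250 µM. The molecule is the same whichever way it was made, and the reading is 50 rather than 35 µM because an MIC is the lowest tested concentration that prevents visible growth.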